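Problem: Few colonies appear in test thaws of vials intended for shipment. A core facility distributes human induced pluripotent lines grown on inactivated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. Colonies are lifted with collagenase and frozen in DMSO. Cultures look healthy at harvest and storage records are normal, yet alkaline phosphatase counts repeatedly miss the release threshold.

Switch the harvest to Accutase and freeze single cells. Clumps are customary because isolated cells die readily, but on these feeders single cells can give more colonies per vial. Their greater number and more even uptake of cryoprotectant probably explain this.

1. Use cultures kept without added bFGF for several passages.
2. Rinse with PBS and apply 1 ml of Accutase per well of a six-well plate at 37°C until colonies disperse, trying nine minutes first.
3. Pipette gently, add 4 ml of medium, strain, count, and spin at 200 × g for five minutes.
4. Freeze one well per vial by your DMSO procedure.
5. Thaw onto fresh mesenchymal feeders. Tell recipients to omit bFGF, which suppresses recovery here.

Evidence is limited, so compare both harvests from matched wells before shipping. Thaw each in triplicate, count undifferentiated, alkaline phosphatase-positive colonies around day 12, and divide the mean by the fraction of a harvested well seeded per recovery well. Check markers and karyotype, since dissociation can select abnormal clones. Do not promise the same benefit on mouse feeders or in feeder-free culture.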